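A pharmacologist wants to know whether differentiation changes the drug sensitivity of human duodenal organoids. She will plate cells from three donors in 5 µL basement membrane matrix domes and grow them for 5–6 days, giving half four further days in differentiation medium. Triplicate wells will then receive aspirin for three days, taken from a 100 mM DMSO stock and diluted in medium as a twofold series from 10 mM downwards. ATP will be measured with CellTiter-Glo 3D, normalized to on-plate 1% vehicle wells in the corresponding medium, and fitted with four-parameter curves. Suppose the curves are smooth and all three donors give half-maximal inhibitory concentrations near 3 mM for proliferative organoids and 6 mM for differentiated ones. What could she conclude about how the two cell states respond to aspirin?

CellTiter-Glo responds to ATP, so anything that reduces cell number or metabolism will lower the signal. I need to ask what else rises with the aspirin dose. Reaching 10 mM from a 100 mM stock means 10% DMSO, followed by 5%, 2.5% and 1.25% down the series. The two midpoints therefore contain about 3% and 6% DMSO, while the controls contain only 1%.

Three days at 1% might modestly affect ATP, but normalizing within each medium largely handles that. It cannot correct for 3–6%, which is enough to arrest or kill many cultured cells. If aspirin did nothing at all, I could still expect smooth curves in this range, agreement between donors, and greater apparent sensitivity in proliferative organoids, whose controls keep growing. Millimolar aspirin and its salicylate product may well contribute, but the solvent could account for the whole twofold difference.

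Aspirin can also acidify the medium at the highest doses. Buffering probably makes that secondary, though it needs controlling in a repeat.

I would conclude only that proliferative cultures show lower relative ATP under the aspirin–DMSO mixture. She cannot attribute the difference to aspirin. She should repeat with aspirin freshly dissolved in medium and adjusted to the control pH, or with a much stronger stock if solubility permits, keeping DMSO constant and ideally at or below 0.5%. A DMSO-only series from 10% downwards in both cell states would show how much of the original result the solvent reproduces.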